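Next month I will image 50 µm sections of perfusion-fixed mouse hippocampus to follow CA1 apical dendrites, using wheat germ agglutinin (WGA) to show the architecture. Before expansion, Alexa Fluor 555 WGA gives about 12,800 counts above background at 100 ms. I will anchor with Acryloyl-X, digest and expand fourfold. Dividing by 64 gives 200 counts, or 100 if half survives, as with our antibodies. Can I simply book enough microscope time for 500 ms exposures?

The usual calculation divides by the volume increase and allows for antibody-like losses, but that allowance does not carry over to WGA. Acryloyl-X needs amines, and this lectin has few lysines, so much of it apparently never attaches to the gel. Volume-averaged intensity is the starting intensity times R/E³, with R the retained fraction and E the linear expansion. You should expect 200 × R counts at 100 ms, and R could be far below one half. Longer exposures cannot restore missing label.

I would prepare the sections differently from the start, adjusting these provisional amounts as needed.

1. Lightly permeabilize, incubate in 5–20 µg/mL biotinylated WGA overnight or longer, and wash extensively.
2. Before any gelling, incubate overnight in 10–20 µg/mL acrylamide-modified streptavidin and wash. It will copolymerize at the stained sites, marking them even after WGA has gone. Use biotin-free solutions so that it can still capture dye.
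3. Carry out your Acryloyl-X treatment, gelation and digestion.
4. Wash the protease away, then stain overnight with roughly 1 µM biotin-coupled fluorophore, which thereby avoids the polymerization reaction.
5. Wash and expand, and measure E.

The loss has only been described qualitatively, and findings are mixed between labs, so verify it on a pilot. Alongside the new preparation, process an Alexa Fluor 555 WGA section and a section that receives everything except WGA, to show background from endogenous biotin or nonspecific binding. For the Alexa section, R is the integrated, background-subtracted signal after expansion divided by that before, using the same piece of CA1 and matched settings.

Plot brightness through the section too, since labeling may reach only a few tens of micrometers inward. Cut thinner or incubate longer if the middle is weak, and try less digestion if all depths are weak. Book your time using exposures from that expanded pilot. Apical trunks should be traceable, though the thinnest axons probably will not be.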